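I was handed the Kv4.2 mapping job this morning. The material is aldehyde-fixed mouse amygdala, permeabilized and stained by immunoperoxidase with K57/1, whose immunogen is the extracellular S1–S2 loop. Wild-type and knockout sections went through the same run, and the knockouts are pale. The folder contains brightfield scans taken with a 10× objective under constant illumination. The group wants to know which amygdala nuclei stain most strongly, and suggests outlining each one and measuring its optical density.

Does this clone require anything special? I remember that K57/1 labels the cytoplasmic side of membranes in fixed rodent brain, and the P-face in replicas, even though it was raised against an outside loop. The evidence is slim, but if I were scoring gold or choosing a fracture face, I would inspect both sides before setting a rule. Otherwise I could throw away real signal as background.

These are 10× brightfield scans, though. Each outline will contain whole cells and neuropil, so reaction product contributes whichever side of a membrane it occupies. No side gets selected or excluded, and the suggested measurement is appropriate.

I will outline the nuclei using anatomical landmarks and check that the images are not saturated. I will convert each pixel to optical density as log10(blank-field intensity/pixel intensity), average within each outline, and subtract the value for the same nucleus in the knockouts. Then I will average sections within each mouse and compare nuclei within animals, reporting the result as relative Kv4.2 immunoreactivity.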